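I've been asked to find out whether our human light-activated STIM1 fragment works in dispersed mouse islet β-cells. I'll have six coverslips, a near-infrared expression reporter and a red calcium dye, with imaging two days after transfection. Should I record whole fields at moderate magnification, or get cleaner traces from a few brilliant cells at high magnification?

Choosing brilliant cells means betting that more of an upstream signal gives more output, while the downstream partner stays at its native level. That bet can lose when the partner is scarce.

My downstream partner is Orai. In the HIT-T15 β-cell line, responses diminish as fragment expression increases, perhaps from imbalance, and the near-universal success in HEK293T gives no warning of it. I don't know that primary cells behave likewise. If they do, a few beautiful flat traces would have me reporting a false failure.

Whole fields, then, counting faint cells and nonresponders. I'll graph baseline and fractional rise at roughly 100 seconds against brightness. Three coverslips will get the fragment alone, and three will get it with human Orai1 on one transcript, since added channel largely removes the dependence on expression in HIT-T15. If the first set slopes downward and the second restores the bright cells, I'll continue with the pair.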